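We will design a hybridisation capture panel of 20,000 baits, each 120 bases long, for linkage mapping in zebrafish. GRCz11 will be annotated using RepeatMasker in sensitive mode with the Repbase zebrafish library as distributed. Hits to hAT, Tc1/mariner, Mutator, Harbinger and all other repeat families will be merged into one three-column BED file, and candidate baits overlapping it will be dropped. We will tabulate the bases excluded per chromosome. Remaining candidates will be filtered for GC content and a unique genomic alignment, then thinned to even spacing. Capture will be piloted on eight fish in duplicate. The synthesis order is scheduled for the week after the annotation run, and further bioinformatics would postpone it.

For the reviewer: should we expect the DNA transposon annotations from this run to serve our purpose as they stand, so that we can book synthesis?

The annotation has one job here, which is to keep baits out of sequence likely to capture fragments from many places in the genome. That depends on whether repeats are found, and a library search finds them best when its consensus sequences closely resemble the copies being searched. A library borrowed from a distant species could miss many lineage-specific elements. Here, however, a zebrafish library is being applied to the zebrafish reference, and its DNA transposons have been extensively curated. I would expect good coverage of the abundant families that matter most for capture, with little to gain from building a new library.

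Some elements, particularly nonautonomous ones, may be assigned to the wrong superfamily, and old insertions may be reported as several fragments. Those errors would matter for counting insertions or comparing hAT with Harbinger. They have little bearing on this design, because all hits are merged into a BED file without family names. A mislabelled repeat excludes the same bases, and merging prevents overlapping hits from being counted twice in the chromosome totals.

Some rare or highly diverged copies will probably escape masking. These are also the copies least likely to pull down large amounts of unwanted DNA, and the unique alignment filter provides a separate defence against those with close relatives elsewhere. The mapping fish will carry some insertions absent from GRCz11, but further annotation of the reference would not reveal them, and occasional failed loci are tolerable in a panel this dense.

Excessive masking is also unlikely to be limiting. Even with roughly half the genome excluded, the panel needs only 2.4 megabases of bait, at about one bait per 70 kilobases. Some repeat-rich stretches will have wider gaps, but linkage mapping generally needs far less density than that. The duplicate pilot on eight fish will then measure actual capture performance.

Yes, I am confident that the DNA transposon annotations should serve this purpose as they stand. Book the synthesis as scheduled.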